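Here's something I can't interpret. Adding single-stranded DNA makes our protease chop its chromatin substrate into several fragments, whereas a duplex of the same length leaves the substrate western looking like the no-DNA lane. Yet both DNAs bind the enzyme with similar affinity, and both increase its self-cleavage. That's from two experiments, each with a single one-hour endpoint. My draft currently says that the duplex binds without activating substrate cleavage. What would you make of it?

I wouldn't say that yet. Increased self-cleavage suggests that the duplex does activate the enzyme, and your western could be missing the result. I'd consider these explanations, in this order:

1. The duplex promotes clipping near one end. With short blunt duplexes, SPRTN mainly trims histone H1's C-terminal tail, leaving a product that keeps most epitopes and can merge with the intact band. Your enzyme may do likewise, and the fragments with single-stranded DNA only show that you can detect deeper cuts.
2. The duplex activates more weakly. Self-cleavage could have plateaued with both DNAs by one hour, while a western easily misses 10 to 20% substrate loss. Early sampling would reveal different self-cleavage rates, and more enzyme should reveal substrate fragments.
3. The duplex activates the enzyme but keeps it from the substrate. It might bring protease molecules together, compete with chromatin for the enzyme, or bind the substrate and shield it. Cleavage that appears at lower duplex concentrations would favour competition or shielding.
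4. Self-cleavage on duplex inactivates the enzyme before it does much else. Preincubate with each DNA for an hour, then add substrate and single-stranded DNA, and compare with enzyme preincubated alone.
5. Single-stranded DNA makes the substrate more accessible, for example by drawing histones off chromatin. Check this on a native gel without protease. Equal stimulation by both DNAs with a substrate that doesn't bind DNA would also point to an effect on access.

To test for clipping, put one dye on a cysteine at the substrate's very end, trying each end separately, and remove free dye. Run a Tris-Tricine gel, keeping the front on to retain peptides around 2 kDa, and scan before staining. Any product accumulating above the no-DNA and no-enzyme controls counts as activation.

Sample at 0, 5, 15, 30, 60 and 120 minutes, using no DNA and each DNA, and follow enzyme and substrate in the same reactions. Then titrate the DNAs from about tenfold below to tenfold above your current concentration. Include a catalytically dead enzyme, check that the duplex is free of leftover single strands, and use a total protein stain or second antibody to catch larger fragments lacking your epitope. Three independent runs should support a rate comparison.

For now, I would write: "Both DNAs bound with similar affinity and enhanced self-cleavage. Only single-stranded DNA yielded substrate fragments detectable by western blot after one hour (two independent experiments), although this assay does not exclude terminal clipping with the duplex."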